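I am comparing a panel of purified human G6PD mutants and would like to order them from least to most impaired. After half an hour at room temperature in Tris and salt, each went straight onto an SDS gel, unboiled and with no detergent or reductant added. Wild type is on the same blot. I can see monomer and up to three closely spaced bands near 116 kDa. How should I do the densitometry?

Give each of those three bands its own box, add one for monomer, and calculate each band's share of the four after removing background. Mutants with more of the slowest dimer and less monomer than wild type go provisionally at the impaired end.

Crediting dimer as healthy can reverse the order, since good enzyme runs about 70% monomeric and defective structural NADP+ binding produces a persistent, dysfunctional dimer. Keep normal-looking mutants tied. This may not hold in every lab, as results are mixed, so check it using K403Q and activity assays.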